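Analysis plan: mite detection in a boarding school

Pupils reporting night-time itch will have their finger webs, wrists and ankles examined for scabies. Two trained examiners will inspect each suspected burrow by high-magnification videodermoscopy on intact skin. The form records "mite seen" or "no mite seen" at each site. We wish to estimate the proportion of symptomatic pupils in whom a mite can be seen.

A form this simple can undercount positives in blade scrapings, where mites are cut up and their pieces pass for debris. Here mites are viewed in place in unscraped skin, so nothing cuts them, and hatched shells have no bearing on the stated outcome. The form will therefore be used as it stands.

We will divide pupils with a mite seen at any site by pupils examined and give a 95% Wilson confidence interval. Failure to see a mite will not be taken to exclude scabies.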